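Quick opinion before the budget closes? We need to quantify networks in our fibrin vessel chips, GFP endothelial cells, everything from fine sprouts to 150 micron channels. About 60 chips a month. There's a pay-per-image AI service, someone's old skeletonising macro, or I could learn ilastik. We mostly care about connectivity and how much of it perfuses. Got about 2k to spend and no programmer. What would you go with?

I'd learn ilastik and pair it with Fiji. Both are free, need no programming, and can handle your range of widths. Train on about ten varied images with small and large feature scales, then use Skeletonize and Analyze Skeleton for junctions and the share of length in the largest connected network. Prune spurs in wide channels, and remember that projections turn crossings into false junctions.

GFP can't show perfusion, so add red 70 kDa dextran and image promptly, before it leaks. Report the fraction of skeleton length containing dye.

Spend the money on dextran and a few hours of an image analyst's help with batching, then check five chips by hand, widest channels first. Software, including pretrained AI, can trace one wide vessel as a mesh, inflating junctions while length looks right. Your chips may be unaffected, but zoom in to confirm a single centreline. The macro is worthwhile only if it passes that check, and the service only if it passes and ilastik fails, since the fees recur.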